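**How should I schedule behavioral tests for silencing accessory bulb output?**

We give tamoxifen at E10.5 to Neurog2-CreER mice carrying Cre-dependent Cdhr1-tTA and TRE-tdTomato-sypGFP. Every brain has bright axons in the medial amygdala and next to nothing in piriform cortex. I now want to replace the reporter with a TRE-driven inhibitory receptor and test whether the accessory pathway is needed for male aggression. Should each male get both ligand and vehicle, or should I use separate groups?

**Best answer**

Either design can work, provided you counterbalance repeated tests, but first find out what you would be silencing. TRE-tdTomato-sypGFP barely shows main bulb mitral axons, so a mixed early-born population looks accessory-specific in every brain. Your receptor transgene may express well in those hidden cells. Reduced aggression could then reflect an impaired main olfactory system.

Before breeding the behavioral cohort, do the following.

1. Induce your current cross at E12.5, when mitral tagging peaks. If piriform cortex stays nearly blank, its blankness at E10.5 tells you nothing.
2. Repeat E10.5 with ROSA26-TRE-mGFP, keeping both drivers and the dose unchanged. Expect main bulb projections to appear too. Follow them back to labeled mitral cells, and check that they do not come from local cortical neurons.
3. Use Tau-mGFP-nLacZ to see which bulb cells recombine, and stain for the receptor itself in your first experimental animals.

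If mitral cells express it, either restrict the manipulation to the accessory bulb by another means or describe it as silencing early-born output neurons of both bulbs.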